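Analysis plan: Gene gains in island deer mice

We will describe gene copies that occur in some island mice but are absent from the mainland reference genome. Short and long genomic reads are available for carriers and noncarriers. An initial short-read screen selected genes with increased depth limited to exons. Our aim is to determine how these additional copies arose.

Exon-limited depth will not count as proof of retrotransposition, because complete copies look identical when their introns are too divergent to align. We will first map long reads with a genomic aligner, calling complete duplicates where carrier excess spans the gene and variants concentrate in introns. Because that alignment can miss retrocopies, we will separately realign candidate reads, including clipped and unmapped ones, with splice-aware GMAP. Retrocopy calls will require directly joined exons. Genes lacking structural evidence will be reported as having amplified exons, with both origins possible.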